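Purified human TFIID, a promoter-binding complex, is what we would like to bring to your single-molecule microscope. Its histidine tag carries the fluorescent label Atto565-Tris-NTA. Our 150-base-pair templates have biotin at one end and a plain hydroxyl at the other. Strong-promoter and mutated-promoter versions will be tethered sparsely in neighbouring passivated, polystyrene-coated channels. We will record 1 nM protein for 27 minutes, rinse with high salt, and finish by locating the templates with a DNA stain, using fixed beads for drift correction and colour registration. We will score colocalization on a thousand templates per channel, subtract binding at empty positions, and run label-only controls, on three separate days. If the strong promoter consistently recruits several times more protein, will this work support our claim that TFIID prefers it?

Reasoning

The claim is a comparison between two templates, so what could make one look several times better without TFIID preferring it? My first thought is the free DNA end. A 150-base-pair fragment presents an end that a chromosomal promoter lacks, and proteins can bind there. But both versions have the same hydroxyl end and the same tether. Adding equal end binding to both signals pulls their ratio towards one, so it would understate a preference.

Is the label trustworthy over 27 minutes? Tris-NTA holds a histidine tag noncovalently, so at nanomolar concentrations some dye may come off, and some will bleach. That would compromise absolute occupancies and residence times. Here the same labelled preparation enters both channels, and losing signal from long-lived complexes would, if anything, penalize the better template. Free dye sticking to DNA would appear in the label-only controls.

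What about the surface? TFIID is very large, and polystyrene adsorbs protein wherever passivation is imperfect. The template is only about 50 nanometres long, so protein stuck beside it could pass for protein bound to it. However, empty positions measure that background within each channel, and sparse tethering keeps chance overlaps low. A thousand templates make counting error small at any reasonable occupancy, while agreement over three days makes one unusually sticky channel an unlikely explanation.

Could locating the DNA last distort the scoring? The stain arrives after recording, so it cannot have altered binding. Biotin tethers withstand high salt, the rinse strips protein that might obstruct staining, and the beads correct for movement and colour offset. Any templates that detach simply go unscored, and I see no reason why a promoter mutation would change that loss severalfold. Scoring per template also allows for unequal loading.

None of these effects is likely to manufacture the proposed result. I am confident that a consistent severalfold excess would support the claim that TFIID prefers the strong promoter under these conditions, and the work should go ahead as planned.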